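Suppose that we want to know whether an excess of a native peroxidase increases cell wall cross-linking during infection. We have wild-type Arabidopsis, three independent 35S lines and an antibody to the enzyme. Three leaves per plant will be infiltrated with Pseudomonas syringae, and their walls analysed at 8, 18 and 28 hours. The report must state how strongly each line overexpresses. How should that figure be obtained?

The request is for one number, yet the experiment follows tissue whose state is changing. Whenever a treatment can affect the making or removal of a product, the dose under test becomes a variable of the experiment, and no single reading can be assumed to describe it.

The dose here is the peroxidase excess. Within about a day, infiltrated leaves may show less 35S output, the same or more, and the differences between laboratories remain unexplained. Wild type may meanwhile induce its own enzyme. A figure from healthy leaves could be too high, making extra enzyme seem ineffective, or too low, making it seem unduly potent.

We therefore determine overexpression in the infected leaves at every harvest. After taking an untreated baseline, we collect infected and mock leaves of each genotype at 8, 18 and 28 hours, and divide the tissue between wall analysis and expression assays. The earliest harvest cannot be skipped, because the onset of any change is unknown. We measure total peroxidase transcript and protein, normalised to references demonstrated to hold steady during infection.

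Two ratios follow for each line and time. Retention is the infected transgenic level over the mock transgenic level. Overexpression is the infected transgenic level over the infected wild-type level. The report gives both, and calls a line an overexpressor only at the times when the second ratio supports it.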